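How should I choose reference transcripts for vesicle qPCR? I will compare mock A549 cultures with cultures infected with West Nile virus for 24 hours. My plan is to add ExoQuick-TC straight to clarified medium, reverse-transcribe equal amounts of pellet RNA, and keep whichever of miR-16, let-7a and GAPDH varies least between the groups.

Precipitating straight from infected medium puts viral RNA into your "equal amounts", which could make a steady reference look variable. Heat alone leaves traces, even when plaques disappear. Instead, incubate clarified medium with 1 U/mL RNase A at 56°C for 30 minutes before precipitating. In A549 medium, this takes at least one West Nile strain below endpoint RT-PCR detection. Host transcripts survive in unknown proportions, so judge stability after treatment. Process the mocks identically, maintain containment until plaque testing confirms inactivation, and choose your references from preparations whose viral RNA assay is negative.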